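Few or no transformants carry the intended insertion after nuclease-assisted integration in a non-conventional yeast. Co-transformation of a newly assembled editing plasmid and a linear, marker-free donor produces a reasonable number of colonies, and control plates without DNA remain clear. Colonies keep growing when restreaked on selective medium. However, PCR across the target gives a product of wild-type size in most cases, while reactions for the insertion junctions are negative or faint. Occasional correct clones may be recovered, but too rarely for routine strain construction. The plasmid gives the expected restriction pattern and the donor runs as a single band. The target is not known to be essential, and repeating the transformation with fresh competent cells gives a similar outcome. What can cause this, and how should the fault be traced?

The likeliest causes are failure to cut, or cutting followed by end joining instead of homologous recombination. Both give wild-type-sized products, so sequence the target amplicon from about twelve colonies.

Indels mean that cutting works and end joining is winning. Check the donor arms against the host sequence, extend them to about 1 kb, use 1 to 3 µg of donor, and ensure that insertion destroys the guide site. If that fails, delete KU70 or use a recyclable marker in the donor.

Intact sequence points to poor cutting. Sequence the plasmid, since digests miss guide errors, and confirm the target and PAM. Then test two or three guides against a visible marker such as ADE2. If all fail, revisit the promoters, codon usage and nuclear localisation signal, or deliver purified ribonucleoprotein.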